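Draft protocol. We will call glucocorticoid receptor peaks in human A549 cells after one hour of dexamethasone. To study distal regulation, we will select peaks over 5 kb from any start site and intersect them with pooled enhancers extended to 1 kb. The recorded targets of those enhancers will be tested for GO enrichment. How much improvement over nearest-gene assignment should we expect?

Comments. The intersection limits the data to what an existing inventory contains. Any inventory with large gaps will silently delete true observations, weakening tests that rely on their combined weight.

Here, receptor sites with no recorded target vanish, and real hormone-responsive processes may vanish with them. Expect no reliable improvement as drafted. Links outperform proximity only when nearest-gene assignment completes their coverage. Separately, experience favours unextended enhancers by a wide margin. Revise as follows.

1. Keep the original enhancer boundaries, trimming away promoter windows.
2. Assign peaks in linked enhancers to all targets supported by direct ChIA-PET contacts or by CAGE or DNase correlations.
3. Give every other distal peak to the gene with the nearest start site.
4. Test the full distal set with Poly-Enrich, adjusting for assigned sequence length.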